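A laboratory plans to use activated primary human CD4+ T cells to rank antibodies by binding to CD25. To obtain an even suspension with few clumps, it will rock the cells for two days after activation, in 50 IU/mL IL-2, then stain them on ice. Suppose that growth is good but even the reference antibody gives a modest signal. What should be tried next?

A step included for convenience lies between inducing the target and measuring it. Induced proteins may need continuing stimulation, so changing the culture conditions can reduce their abundance while the cells keep growing. Here, rocking could leave less antigen to bind, and useful antibodies might be discarded as weak.

Gentle agitation can decrease surface CD25 and ICAM-1 on previously activated CD4+ cells, even with IL-2 present. One untested explanation is that the unwanted clumps help sustain activation. Because results are inconsistent across laboratories, test this directly.

Divide one activated batch per donor between identical static and rocked plates, matching volume and density. Stain both markers with reference antibodies at the split and at 48 hours. Compare intensity across all live single cells, since percent positive can conceal dimming. If static cells are brighter, grow the screening cells without rocking and disperse them by gentle pipetting just before staining.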